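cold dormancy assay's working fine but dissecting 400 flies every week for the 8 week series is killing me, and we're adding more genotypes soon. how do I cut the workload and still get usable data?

I'd cut time points first. Dissecting at weeks 3, 5 and 8 captures arrest and later escape, and takes you from 3,200 flies to 1,200. In melanogaster, yolk is usually rarest around week 3, but check that in your existing curves.

- Run your control and one key genotype weekly only if you need the curve's shape.
- Use four independent vials of 10 to 12 females per genotype and time point, and analyse with vial as a random effect. That detects large differences, but subtle ones need more vials.
- Score just no yolk, early yolk or stage 10 onwards, without counting chambers.
- Freeze flies on schedule and dissect later, after checking one batch against fresh ones.

Screen new genotypes at week 3, adding week 8 if maintenance of arrest matters, since some differences only show late. Include their own background control in every batch, and follow up the interesting ones. Subsample your existing data first to check that the leaner design gives the same conclusions.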